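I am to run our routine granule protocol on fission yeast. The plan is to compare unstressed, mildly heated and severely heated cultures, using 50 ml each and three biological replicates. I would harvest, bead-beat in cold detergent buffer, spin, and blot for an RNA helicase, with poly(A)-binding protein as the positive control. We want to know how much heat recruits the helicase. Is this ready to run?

I notice that the plan compares structures that may differ in toughness, after putting them all through the same rough treatment. Whatever is most exposed or least firmly attached tends to be lost in preparation, and then appears never to have been there. Immunologists meet this when warm enzyme digestion, used to detach macrophages, lowers a surface marker's signal, probably by clipping it off.

My rough treatment is lysis, and the vulnerable material would be the mild-heat granules. In budding yeast, a protein can form foci under mild heat yet fail to pellet natively, probably through weak attachment, although Pab1 pellets well. So my positive control cannot vouch for the helicase, and I could set the recruitment threshold too high. For fission yeast this is only a suspicion, which needs a pilot.

I will split each culture as stress ends, keeping an aliquot for microscopy. Half gets harvested at once. Half gets 1% formaldehyde for an hour in ice water, then 0.1 M glycine, with the dose adjusted if a cytosolic enzyme starts pelleting. I will reverse crosslinks for 20 minutes at 95°C before blotting. If mild heat gives foci, but enrichment over matching unstressed cells appears only with fixation, the full experiment will need both arms.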